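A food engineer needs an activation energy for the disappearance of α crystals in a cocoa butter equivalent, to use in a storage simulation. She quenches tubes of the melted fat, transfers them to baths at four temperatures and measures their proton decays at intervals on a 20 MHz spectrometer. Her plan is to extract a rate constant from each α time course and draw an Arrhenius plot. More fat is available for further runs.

For first-order loss, α(t) = α₀·exp(−kt). As α disappears, β/β′ grows. If that product is modelled by one damped sinc, a free Gaussian can absorb its unfitted signal, giving apparent α ≈ true α + c·(β/β′). The false plateau distorts k, and any temperature dependence of c distorts the activation energy.

To reduce c, each phase needs a range of shapes, with α tightly bounded. Record 100 µs of free induction decay plus CPMG echoes through the liquid tail. With τ as decay time, write y(τ) = Σaᵢfᵢ(τ), and solve for aᵢ ≥ 0 by least squares.

For α, take 20 evenly spaced Gaussians, exp[−½(τ/T)²], within 11–13 µs. For β/β′, take 40 terms exp[−½(Bτ)²]·sin(Aτ)/(Aτ), evenly spaced over A = 0.145–0.190 rad/µs, with B optimised on tempered fat and fixed (about 0.060–0.067 µs⁻¹). Add three sets of 100 log-spaced exponentials: 17–45 µs for further β/β′, 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.

Then α = Σa(α)/Σa. If its loss is first-order, ln k against reciprocal absolute temperature has slope −Eₐ/R. This estimate remains approximate and the ranges are little tested, so check early and late samples by diffraction.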